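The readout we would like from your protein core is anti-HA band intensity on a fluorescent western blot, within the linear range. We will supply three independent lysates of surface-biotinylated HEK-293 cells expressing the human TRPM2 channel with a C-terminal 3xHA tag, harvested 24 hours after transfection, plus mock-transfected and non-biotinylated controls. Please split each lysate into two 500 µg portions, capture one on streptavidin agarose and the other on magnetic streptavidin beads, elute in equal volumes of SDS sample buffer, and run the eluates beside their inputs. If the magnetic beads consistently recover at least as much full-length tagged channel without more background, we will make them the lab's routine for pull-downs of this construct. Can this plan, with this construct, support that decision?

Your decision requires that tagged channel is biotinylated, that the HA band represents full-length protein, and that a difference between eluates comes from the capture method.

The construct is the part most easily taken for granted. TRPM2 reaches the plasma membrane, and its C terminus is cytoplasmic, so a surface reagent should not touch the tag. The HA epitope also contains no lysine for the usual amine-reactive reagents to modify. Capture depends on biotin and detection follows denaturation, so burial of the tag in the folded channel does not matter.

The tag could be lost, however. Caspases can cleave HA, and TRPM2 activity can stress cells. Harvesting at 24 hours does not exclude this, but any cleavage before the split affects both portions equally. It would reduce the signal without favouring either bead, and the inputs will show whether enough remains. Fragments that keep the tag can be distinguished from the full-length band at roughly 175 kDa.

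Leaky cells could also allow some intracellular channel to be labelled. That would matter if you were measuring the surface fraction, but here both beads are offered the same labelled pool. A more direct threat is that a large membrane protein could stick to one matrix and mimic better recovery. Your non-biotinylated control, run on both beads, measures exactly that, while the mock control reveals unrelated anti-HA bands.

Finally, the beads may differ in capacity or in how readily they release protein into SDS buffer. Those differences are part of the practical yield you want to compare at your 500 µg load. Equal inputs, equal elution volumes and detection in the linear range make that comparison fair. Three paired lysates will not prove exact equivalence, but they are a reasonable basis for choosing a routine reagent.

Yes, the plan can support your decision with this construct. Go ahead as written, and adopt the magnetic beads if they meet your criterion across the three lysates.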